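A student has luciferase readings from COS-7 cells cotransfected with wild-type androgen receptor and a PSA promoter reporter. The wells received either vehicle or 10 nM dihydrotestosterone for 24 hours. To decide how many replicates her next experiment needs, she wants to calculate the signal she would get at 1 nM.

Simple binding gives occupancy c/(K + c) at concentration c. A subnanomolar dissociation constant K therefore predicts that 1 nM retains over half the 10 nM response.

Light, however, also requires receptor to activate the promoter, which has its own midpoint and steepness. Replacing K and freeing the exponent gives fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n).

One dose cannot determine three unknowns. PSA can be nearly silent at 1 nM while tandem-element reporters respond well. Since reports conflict, check by fitting each promoter over 0.1–100 nM, sampling densely between 1 and 10 nM.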